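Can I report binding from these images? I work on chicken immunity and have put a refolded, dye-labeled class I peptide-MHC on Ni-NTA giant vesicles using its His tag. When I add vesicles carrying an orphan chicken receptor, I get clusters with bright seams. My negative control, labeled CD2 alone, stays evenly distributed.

First image your MHC vesicles alone at identical loading. Refolded, labeled class I molecules can produce those seams themselves, whereas CD2 does not, so your control misses that possibility. The evidence covers mouse and human alleles from one laboratory, so chicken needs checking.

Subtract background, then divide seam intensity by the summed intensities of both free membranes. Values above 1 across three preparations, with a lipid dye near 1, indicate self-binding. Then color the two populations differently and assess MHC–receptor seams separately against that baseline before claiming a partner.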